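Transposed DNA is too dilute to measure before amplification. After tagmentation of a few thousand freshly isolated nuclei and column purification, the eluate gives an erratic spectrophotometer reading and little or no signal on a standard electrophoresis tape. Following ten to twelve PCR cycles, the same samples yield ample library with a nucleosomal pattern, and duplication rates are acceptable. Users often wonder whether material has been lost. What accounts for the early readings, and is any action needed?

The early readings are expected, and no action is needed. A few thousand mammalian nuclei contain only about 10 to 30 ng of DNA, giving roughly 1 ng/µl or less after purification. That is below a spectrophotometer's reliable range, where traces of column buffer dominate the reading. On a tape, the same DNA is spread across a wide range of sizes and disappears into the baseline.

Ample library after ten to twelve cycles, with acceptable duplication, shows that recovery was adequate. Real losses would mean extra cycles and more duplicates.

Skip measurement at this stage and put the whole eluate into PCR. For an early check, run qPCR on a small aliquot after five cycles, adding the number of cycles needed to reach a third of maximum fluorescence. Quantify the finished library.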